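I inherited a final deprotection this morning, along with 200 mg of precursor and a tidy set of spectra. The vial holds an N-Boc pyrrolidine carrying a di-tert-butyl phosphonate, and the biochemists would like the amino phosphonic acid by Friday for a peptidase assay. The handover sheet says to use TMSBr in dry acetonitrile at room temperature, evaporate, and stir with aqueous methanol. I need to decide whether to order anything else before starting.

Will anything released attack the amine? With diethyl phosphonates, ethyl bromide can alkylate the nitrogen once Boc comes off, and I would include mercaptopropyl silica with triethylamine. These esters are tert-butyl, though, so no ethyl bromide can form. They leave as tert-butyl bromide or isobutene, neither of which should alkylate this amine under these conditions.

I have nothing to order. I will follow the sheet, monitor quenched aliquots by LC-MS until both esters and Boc are gone, then evaporate, hydrolyze and confirm the product by NMR.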